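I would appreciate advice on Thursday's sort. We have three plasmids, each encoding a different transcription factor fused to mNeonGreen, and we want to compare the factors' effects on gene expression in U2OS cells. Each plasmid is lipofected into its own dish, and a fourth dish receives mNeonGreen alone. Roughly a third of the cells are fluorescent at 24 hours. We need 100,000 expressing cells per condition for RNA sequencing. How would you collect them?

Set a green threshold against mock-transfected cells, and collect the live singlets above it from each dish. That gate identifies the cells you want.

Separate colors would be necessary if you mixed the three plasmids and needed cells expressing all of them, since many cells given such a mixture express only a subset. In your design, each dish receives one plasmid, and the fluorescent protein is fused to the factor being studied. A green cell therefore has no second plasmid to account for, and the same color will serve throughout.

With a third of the cells positive, 100,000 events in the gate will require about 300,000 live singlets. Bring two to three times that number to cover handling and sorting losses. Include a viability dye, harvest every dish at the same time after transfection, and rerun a small portion of each sorted sample to check purity. Then extract RNA promptly and compare each factor with the sorted mNeonGreen-only cells, using independent transfections as your replicates.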